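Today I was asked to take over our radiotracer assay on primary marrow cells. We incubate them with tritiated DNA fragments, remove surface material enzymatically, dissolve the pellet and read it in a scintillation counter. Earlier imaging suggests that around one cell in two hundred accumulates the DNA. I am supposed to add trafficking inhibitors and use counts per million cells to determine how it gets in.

The counter pools every cell, and that worries me. A drug can suppress uptake in only half a percent of them, yet it can injure the membranes of all the others. DNA admitted that way may survive stripping, so I need to show that leakage is small beside that half percent.

I can write the treated-to-control ratio as R ≈ r + kd/f. Here r is surviving genuine uptake, f is the competent fraction, d is the newly leaky fraction, and k is DNA per leaky cell relative to a competent one. If k is 1, damaging just 5% of my cells adds ten times the control signal.

1. I will establish f with fluorescent DNA after protease stripping, using confocal sections to confirm that it is inside.
2. I will titrate several drugs per pathway, including nystatin and cytochalasin D, in these marrow cells, since a drug tolerated elsewhere may damage them. A growing DNA-positive fraction will be a warning.
3. I will include an impermeant dye during DNA exposure to estimate d, take k from probe brightness, and treat fluorescence across unrelated channels as injury. To see a 50% drop, I want kd/f around 0.1 or lower, meaning no more than 0.05% new leakage at equal brightness.
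4. At acceptable doses, I will run the tracer, digest with DNase and then proteinase K, and normalize counts to cell number. Persistent leakage means sorting intact cells first or replacing the drug.
5. I will compare radioactivity with positive-cell counts, because binding and entry can change separately.
6. I will record big increases as probable damage, without invoking compensatory uptake, and assign a route only after independent inhibitors reproducibly lower internal DNA.

The damage explanation rests mainly on cytology in few cell types, and the formula, dye check and sorting are untested. I will therefore check whether excess counts actually travel with dye-positive cells.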